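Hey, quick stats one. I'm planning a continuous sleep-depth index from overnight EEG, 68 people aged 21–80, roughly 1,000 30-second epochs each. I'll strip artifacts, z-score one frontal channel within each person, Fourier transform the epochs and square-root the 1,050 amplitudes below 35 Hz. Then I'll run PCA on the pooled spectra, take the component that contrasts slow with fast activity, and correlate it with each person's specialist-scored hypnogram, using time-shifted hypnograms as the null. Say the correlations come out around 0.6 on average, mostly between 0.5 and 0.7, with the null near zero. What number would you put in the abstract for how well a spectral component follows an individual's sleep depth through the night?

Each processing step does a little more than its intended job. Artifact removal preferentially discards wake and movement epochs, which narrows the range being tracked, but modest losses leave most of the night's cycling intact. Z-scoring removes absolute amplitude differences between people, including some of those due to age. Applied across the whole night, it preserves the differences between epochs that carry sleep depth. The square root tempers large slow-wave amplitudes without reordering them, and PCA never sees the hypnograms, so choosing a component by its spectral shape is not circular.

Pooling does impose one set of weights on people aged 21 to 80, whose slow waves and spindles differ. Could this hide poor tracking in individuals? That would require the slow-versus-fast contrast to weaken badly or reverse in a sizeable group, producing a tail of low correlations. Most values instead lie between 0.5 and 0.7, consistent with a broadly shared shift towards slow activity as sleep deepens. Personal fits might do somewhat better, but the reported correlations are already calculated within individuals and include any cost of pooling.

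Time-shifting preserves the slow structure of the hypnogram while breaking its alignment with the EEG. That matters because two slowly varying series can correlate by accident. To explain this result, however, the shifted correlations would have to approach 0.6 across the group, and they are near zero.

The number for the abstract is therefore 0.6. Suitable wording would be: "A common spectral component tracked specialist-scored sleep depth with a mean within-person correlation of about 0.6 (68 participants, most between 0.5 and 0.7), compared with approximately zero for time-shifted hypnograms." The methods should state the correlation type and how wake and REM were coded.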